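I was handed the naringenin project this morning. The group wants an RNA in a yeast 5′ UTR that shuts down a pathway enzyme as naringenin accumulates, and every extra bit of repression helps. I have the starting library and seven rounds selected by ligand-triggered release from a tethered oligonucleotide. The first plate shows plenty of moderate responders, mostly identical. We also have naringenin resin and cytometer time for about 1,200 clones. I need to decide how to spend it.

My first instinct is to pick more round-seven colonies, but I would mostly buy copies of the same sequence. Capture-SELEX only keeps RNAs that dock first. Anything that builds the docking sequence into its own structure has been going out with the washes, however well it represses.

So I need an independent column arm from the starting library. I'll do about ten rounds of blank-resin preclearing, binding to naringenin resin, washing with twelve column volumes and eluting near 500 µM, solubility permitting. I'll freeze each round.

I'll clone rounds six, eight and ten, presort for expression without ligand, and measure 100 clones apiece. My score is GFP/mCherry without naringenin divided by GFP/mCherry with it, using constitutive mCherry.

The medians may well sit near one, and I must not quit at that point, because I only need one exceptional clone. The other 900 measurements go to rounds eight and ten.

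There is too little evidence to promise that the column will win. I'll retransform any outliers and test their docking, which will tell me whether capture could have found them.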